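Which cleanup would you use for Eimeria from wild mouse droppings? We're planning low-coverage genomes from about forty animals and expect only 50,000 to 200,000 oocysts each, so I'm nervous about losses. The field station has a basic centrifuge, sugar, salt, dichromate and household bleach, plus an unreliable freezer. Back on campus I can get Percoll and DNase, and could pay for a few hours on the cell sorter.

I'd store them for several weeks in dichromate, then use one salt flotation followed by a short bleach treatment, both on campus. Every transfer loses oocysts, and storage and bleach both need little handling.

At the station, break up fresh droppings in 2 to 2.5% dichromate and keep them shallow and aerated at room temperature for about five weeks, continuing on campus if needed. Sporulation multiplies the DNA per oocyst in the first week, but the share of Eimeria reads can rise greatly afterwards, probably as bacterial and host DNA decays. Then keep them cool, but never frozen.

On campus, wash, sieve and float in saturated salt at about 1,000 g for 10 minutes. Dilute the top layer tenfold and pellet at 2,000 g. Treat with about 2% hypochlorite for 10 minutes on ice, then wash three times. Use low-bind tubes and 0.05% Tween 20 in the washes, and refloat the debris if counts are low. Bead-beat, extract into a small volume and use a low-input library kit, as you may recover only a few nanograms.

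Try this on two or three spare samples, counting at each step and sequencing shallowly to measure the Eimeria fraction. How much storage adds to bleach for mouse droppings is uncertain, so process half of each at one week and half at five. DNase before lysis adds little after bleach. Percoll helps with persistent fine debris but costs oocysts, so I'd save the money for sorting any samples that remain full of yeast or fungal spores. If you must reduce bulk in the field, float there and wash the salt out promptly.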